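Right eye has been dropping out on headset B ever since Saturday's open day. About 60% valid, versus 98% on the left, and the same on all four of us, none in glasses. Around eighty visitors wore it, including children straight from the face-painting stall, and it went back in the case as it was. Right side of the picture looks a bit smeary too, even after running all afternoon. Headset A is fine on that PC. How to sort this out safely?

It is almost certainly face paint or skin grease on the right lens or the infrared illuminators around it, which would explain both the smear and the dropouts. Condensation would have cleared by now.

1. Unplug the headset, remove the face cushion and compare both lenses and rims under a torch.
2. Remove grit and glitter with a hand blower before wiping, as they scratch. Avoid canned air.
3. Wipe gently from the centre outwards with a clean microfibre cloth barely dampened with water, then dry with another. Clean the rim with a barely damp cotton bud.
4. If grease remains, repeat with fresh cloth, using a lens cleaner only if the manufacturer permits it. Avoid alcohol and household cleaners, and never spray the headset or let liquid reach the lens edge.
5. Clean or replace the cushion and wipe out the case, so paint doesn't transfer back.
6. Once dry, recalibrate and record for a minute. The right eye should be within a few percentage points of the left.

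If it improves only partly, clean once more. If you see scratches or haze inside the lens, or validity stays low, send the supplier photographs and your figures, and use headset A meanwhile. Don't polish or open it. Flag any right eye data collected since Saturday.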